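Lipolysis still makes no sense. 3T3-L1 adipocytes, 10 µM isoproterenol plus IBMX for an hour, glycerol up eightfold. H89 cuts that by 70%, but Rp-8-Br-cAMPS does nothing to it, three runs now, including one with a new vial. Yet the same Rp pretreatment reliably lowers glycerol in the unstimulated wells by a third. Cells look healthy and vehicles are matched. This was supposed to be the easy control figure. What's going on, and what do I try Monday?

Most likely you're outcompeting the Rp-8-Br-cAMPS. It competes with cAMP for PKA's regulatory subunits, and 10 µM isoproterenol plus IBMX produces far more cAMP than maximal lipolysis needs. It can win in unstimulated wells, where cAMP is low, which suggests it gets in and works. H89 acts at the ATP site, so extra cAMP doesn't overcome it.

Two other things may contribute. Rp-8-Br-cAMPS favors type I PKA, while adipocytes are rich in type II, and some of H89's 70% could be off-target.

On Monday, I'd turn down the stimulus.

- Drop the IBMX and run 0, 1, 3, 10, 30 and 100 nM isoproterenol, each with and without Rp. Keep your original condition and H89 for comparison.
- Preincubate with Rp for an hour, at around 500 µM if you've been using less, and leave it in during stimulation.
- Collect glycerol at one hour in phenol red-free medium with 2% fatty acid-free BSA. Make the isoproterenol fresh and protect it from light, because dilute solutions oxidize quickly.
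- Lyse parallel wells at 10 to 15 minutes and blot for phospho-HSL Ser660 or phospho-PKA substrates, where perilipin gives a strong band near 62 kDa.

If competition is the explanation, Rp will shift the curve to the right, lowering both glycerol and phosphorylation at low doses and losing its effect at the top. Subtract each treatment's own basal value so the lower baseline doesn't masquerade as inhibition.

If neither readout falls, PKA still isn't blocked, so try Rp-8-CPT-cAMPS, which is more lipophilic and better suited to type II. The fallback is siRNA against both catalytic subunits, Prkaca and Prkacb. Should phosphorylation fall while glycerol holds, suspect residual PKA activity first, since a little goes a long way in lipolysis.

For the figure, use the isoproterenol dose that gives roughly half-maximal release, and show both inhibitors beside the blot.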